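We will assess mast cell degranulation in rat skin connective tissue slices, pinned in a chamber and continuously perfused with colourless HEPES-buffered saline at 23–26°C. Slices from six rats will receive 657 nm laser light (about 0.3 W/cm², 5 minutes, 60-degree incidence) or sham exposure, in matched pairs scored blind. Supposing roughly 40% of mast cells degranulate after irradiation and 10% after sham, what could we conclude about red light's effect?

We would conclude that red light at this dose triggers mast cell degranulation in these slices, raising it about fourfold, or 30 percentage points, provided the difference is consistent across the six rats. Matched shams account for degranulation from cutting, pinning and perfusion, and blind scoring protects the counts from bias.

Could the laser simply be warming the preparation? Water absorbs well under 1% of 657 nm light per centimetre, the saline contains no dye, and a thin, pale slice absorbs only a small fraction of the beam. With perfusion continuously carrying heat away, a rough estimate of the rise is a degree or less. Degranulation by heat would require temperatures above about 40°C, some 15 degrees higher than the bath, so warming cannot plausibly explain the difference.

We will treat each rat as one replicate and report the mean paired difference with its confidence interval, as a nonthermal effect of 657 nm light at a nominal dose of about 90 J/cm².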